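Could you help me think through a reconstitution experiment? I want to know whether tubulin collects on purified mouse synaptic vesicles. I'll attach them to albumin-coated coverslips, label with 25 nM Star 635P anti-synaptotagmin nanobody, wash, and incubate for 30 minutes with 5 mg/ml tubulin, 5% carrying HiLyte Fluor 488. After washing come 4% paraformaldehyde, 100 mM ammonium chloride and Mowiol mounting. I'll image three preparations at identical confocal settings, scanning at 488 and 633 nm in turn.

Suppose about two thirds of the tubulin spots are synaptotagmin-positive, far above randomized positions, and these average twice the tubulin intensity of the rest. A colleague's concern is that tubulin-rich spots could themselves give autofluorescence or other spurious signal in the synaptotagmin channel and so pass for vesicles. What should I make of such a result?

I first ask how a tubulin-rich spot could emit in the far red. HiLyte 488 absorbs essentially nothing at 633 nm, and with sequential scanning the blue laser is off while synaptotagmin is recorded. Doubling a negligible signal would not produce a convincing vesicle.

Fixed protein can autofluoresce, but mainly under much shorter excitation wavelengths. Purified tubulin has no far-red chromophore, paraformaldehyde generates little fluorescence here, and ammonium chloride quenches leftover aldehyde. To explain the result, this background would have to rival a bright dye bound to an abundant vesicle protein, which I find very unlikely. A coverslip without nanobody, imaged at the same settings, would show your colleague its size.

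I also wonder about tubulin aggregates sticking to the albumin. They could account for some of the synaptotagmin-negative third, but independent deposition would not give overlap far above the randomized level. Free nanobody is also washed away before tubulin arrives, leaving little for aggregates to trap.

I would therefore read the result as tubulin collecting on synaptic vesicles, with about twice as much per vesicle-associated spot as in the other deposits. It would leave open which vesicle component binds tubulin and whether the bound material is polymerized.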